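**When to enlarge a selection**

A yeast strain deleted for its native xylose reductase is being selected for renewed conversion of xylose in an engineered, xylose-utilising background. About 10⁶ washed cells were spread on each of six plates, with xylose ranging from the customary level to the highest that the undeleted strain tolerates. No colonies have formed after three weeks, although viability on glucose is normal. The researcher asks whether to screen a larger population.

A larger population is the right next step. Selections of this kind can fail because a substitute enzyme needs far more substrate than the standard recipe provides, and in that case the concentration should be raised first. These plates already reach the limit of tolerance, so there is no further xylose to offer. Grow several independent cultures, wash them, and plate a hundred to a thousand times more cells in total across the same range. If nothing grows, report the cell numbers and concentrations tested, since a suitable enzyme may be lacking.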